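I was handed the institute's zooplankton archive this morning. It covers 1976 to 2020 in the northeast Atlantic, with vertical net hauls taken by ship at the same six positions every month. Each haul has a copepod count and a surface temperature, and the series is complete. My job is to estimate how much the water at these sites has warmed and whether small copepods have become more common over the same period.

The positions are the same six throughout, with every month covered. I would worry if these were merchant ship tows, because routes wandering into colder water can erase a region's whole warming signal, even with latitude and month in the model. Then I would fit matching temperature models to the sampled cells and the full regional grid. Here, each site's usual temperature contributes equally every year, so geography cannot create a trend. I will go ahead and regress temperature and small copepod abundance on site, month and year, allowing for serial correlation.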